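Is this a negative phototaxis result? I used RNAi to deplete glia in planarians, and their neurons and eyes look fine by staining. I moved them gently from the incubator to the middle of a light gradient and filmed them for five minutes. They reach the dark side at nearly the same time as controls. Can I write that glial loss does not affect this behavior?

That conclusion could miss a defect that appears only after sustained activity. Rested glia-depleted worms can look nearly normal, yet lag or fail after stimulation that controls tolerate.

Record a baseline, then shake both groups at 50 to 100 rpm for 20 minutes under a direct LED lamp, without warming the water. Retest immediately. A brief vibration may not suffice. Scoring darker positions higher, subtract the controls' after-minus-before change from the knockdowns' change. A negative value indicates an exposed deficit. Evidence is limited, so first check that spare controls tolerate your settings.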